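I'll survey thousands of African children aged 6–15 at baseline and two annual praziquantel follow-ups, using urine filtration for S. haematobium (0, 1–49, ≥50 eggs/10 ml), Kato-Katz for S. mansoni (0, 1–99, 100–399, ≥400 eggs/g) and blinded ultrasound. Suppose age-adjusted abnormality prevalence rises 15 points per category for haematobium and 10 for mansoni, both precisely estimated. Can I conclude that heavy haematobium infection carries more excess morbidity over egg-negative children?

The slopes are expressed per category, so it matters how many steps separate egg-negative from heavily infected children. For haematobium there are two steps, giving 2 × 15 = 30 percentage points. For mansoni there are three, giving 3 × 10 = 30 points. Taking the trends as linear, the excess in the heavy group is the same for both species. The steeper haematobium slope comes from dividing the same total rise into fewer steps, and precise estimates do nothing to remove that.

The better analysis treats category as a factor and directly estimates the age-adjusted prevalence difference between heavy and egg-negative children for each species, allowing for repeated measurements of each child. That avoids assuming equal steps and gives a confidence interval for the difference between species. It would still compare urinary tract with liver abnormalities, so equal prevalence need not mean equal severity.

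No, these results do not show more excess morbidity with heavy haematobium infection. They imply about 30 percentage points of excess abnormality for each species.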